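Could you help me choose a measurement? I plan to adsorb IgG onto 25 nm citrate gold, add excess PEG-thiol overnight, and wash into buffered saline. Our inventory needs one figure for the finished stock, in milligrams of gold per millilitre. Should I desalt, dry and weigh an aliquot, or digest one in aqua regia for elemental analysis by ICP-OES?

Your recipe puts two coatings on one finite surface, and in such contests the firmer binder can evict the other. Adsorbed antibody can drop below detection after an overnight thiol backfill, probably for that reason, whereas a sulfur-terminated PEG linker keeps about half. Reports are mixed, so anyone relying on antibody loading should measure it.

For that loss to mislead you, however, your figure would have to depend on the protein. You want only the gold in the finished stock, and an elemental measurement reports that correctly whichever coating remains.

Choose ICP-OES, since dry weight includes the coating and any residual salt. Prepare the particles as planned, mix the stock well, digest a known volume completely, and read it against gold standards in matching acid.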